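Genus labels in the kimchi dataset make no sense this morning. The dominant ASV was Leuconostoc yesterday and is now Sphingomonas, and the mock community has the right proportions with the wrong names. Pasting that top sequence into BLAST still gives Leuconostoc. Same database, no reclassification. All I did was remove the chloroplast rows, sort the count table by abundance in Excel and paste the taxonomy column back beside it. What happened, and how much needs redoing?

You almost certainly pasted the taxonomy in its old order beside sorted counts. Removing chloroplast rows from only one table would shift the labels too. The sequencing, denoising and classification don't need redoing.

1. Reload the original count and taxonomy outputs, since Excel may also have separated IDs from counts.
2. Join them by ASV ID or sequence, using left_join in R or an exact-match XLOOKUP.
3. Remove chloroplasts and sort only after joining.
4. Confirm that the top ASV is Leuconostoc and the mock has its expected names.

Regenerate anything that used the pasted labels, including bar plots, genus totals and taxon filters. ASV-level diversity results stand provided the correct rows were removed. If the taxonomy file has lost its IDs, just reclassify the representative sequences.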